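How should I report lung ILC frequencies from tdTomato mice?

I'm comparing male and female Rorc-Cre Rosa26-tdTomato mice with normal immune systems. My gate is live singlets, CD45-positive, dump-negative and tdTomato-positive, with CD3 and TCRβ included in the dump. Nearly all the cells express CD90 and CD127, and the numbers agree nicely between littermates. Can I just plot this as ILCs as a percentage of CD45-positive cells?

Best answer: Your αβ T cells are tdTomato-positive too, and some lose surface CD3 and TCRβ together. They so outnumber ILCs that a small leak can inflate your figure roughly twofold to fivefold. Both populations express CD90 and CD127, and contamination can be very consistent between littermates.

Stain fresh samples with CD5 added, preferably on its own fluorochrome, because it remains high on those T cells. Draw your existing gate, then display CD5. Position the cutoff with a fluorescence-minus-one tube and the T cells from that same lung, and count only CD5-negative cells as ILCs. Equivalently, if f is the CD5-positive share, report your original percentage × (1 − f). Measure f in every mouse and include the plot.

Published support is thin, so don't borrow anyone's fraction. You can verify yours by sorting both populations and testing Trac and Trdc by qPCR against αβ, γδ and non-T controls. Label your existing data by their markers and say that they may include many T cells.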